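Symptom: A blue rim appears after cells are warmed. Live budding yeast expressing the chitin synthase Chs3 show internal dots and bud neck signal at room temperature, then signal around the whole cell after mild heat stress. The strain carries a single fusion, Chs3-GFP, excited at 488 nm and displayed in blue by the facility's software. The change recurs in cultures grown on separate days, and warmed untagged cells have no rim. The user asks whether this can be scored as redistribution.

The usual first move is to measure the rim in warmed and unwarmed cells, and you should go ahead with it.

A blue rim needs extra work when the fluorophore is mTagBFP2. In budding yeast, many fusions to that protein give intermittent plasma membrane signal that untagged and colocalization controls cannot expose. The observation is qualitative, so each case is checked by changing the fluorescent protein and repeating on several days. Here, blue is only a display setting. The light comes from GFP, and no replacement construct is called for.

1. Select a central optical section from images taken at matched settings, and subtract the background.
2. Confirm the position of the rim with a plasma membrane marker if it is unclear.
3. Divide peripheral fluorescence by whole-cell fluorescence, so that a general rise in brightness is not counted as movement.
4. Average this ratio for each condition on each day, and compare the paired values.

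Report a consistent increase as redistribution of Chs3-GFP toward the surface after warming.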